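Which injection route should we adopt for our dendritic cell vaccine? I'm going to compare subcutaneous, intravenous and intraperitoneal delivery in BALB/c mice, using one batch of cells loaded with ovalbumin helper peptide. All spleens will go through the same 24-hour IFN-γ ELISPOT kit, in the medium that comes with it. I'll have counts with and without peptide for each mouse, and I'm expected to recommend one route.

No-peptide counts can depend on the assay medium in one immunization group while staying low in others. Using one kit throughout therefore doesn't guarantee a fair comparison. If one route looks spontaneously active, I can't conclude that it leaves T cells activated in the spleen. Nor can I safely subtract, since cells that secrete either way would drop out of its score.

I'll save frozen cells from all mice and have serum-free RPMI ready, made with 2 mM glutamine, 0.1 mM nonessential amino acids, and normal pyruvate and penicillin-streptomycin. Low background in every animal means the kit results stand.

Otherwise, noisy and clean spleens each go into both media for 24 hours, at 400,000 cells per well, with and without 20 µg/mL helper peptide, plus irrelevant-peptide and positive controls. I'll investigate handling and in vivo activation if both stay noisy, and viability and positive controls if recall fails.

If the background disappears only in RPMI and the peptide response survives, I'll run all three routes in RPMI and base my recommendation on that recall.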